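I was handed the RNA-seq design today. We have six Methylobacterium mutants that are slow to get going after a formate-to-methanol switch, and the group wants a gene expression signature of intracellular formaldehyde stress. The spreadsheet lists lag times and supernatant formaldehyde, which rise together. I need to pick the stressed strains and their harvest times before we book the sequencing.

Ordinarily I would label the strains with the highest supernatant readings as stressed, but that would lump overflowing cells together with leaky ones. A leaky mutant can lag and release severalfold more formaldehyde with a normal interior and no loss of viability. My signature might end up describing carbon loss.

So I need internal measurements before assigning labels. I'll restart all six beside wild type at about OD600 0.2, with lanthanides matched. Every two hours I'll plate dilutions and spin down 5 mL, saving all the liquid for formaldehyde and formate. I'll bead-beat each pellet in a small, recorded volume of Tris-saline and assay the cleared lysate with Purpald. Multiplying that concentration by the buffer volume and dividing by the harvested cells' combined volume gives me the internal level.

Only strains that exceed wild type internally while losing viability go into the stressed group. I'll harvest RNA around their internal peaks, which may come hours before the medium peaks. The labels stay provisional, since this distinction rests on correlations in few mutants.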